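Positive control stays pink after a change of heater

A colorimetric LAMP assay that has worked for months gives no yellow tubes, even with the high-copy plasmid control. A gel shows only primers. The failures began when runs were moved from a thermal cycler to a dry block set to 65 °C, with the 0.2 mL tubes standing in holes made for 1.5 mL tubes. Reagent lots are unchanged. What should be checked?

Check the temperature inside the tubes first. A 0.2 mL tube in a 1.5 mL hole is surrounded mostly by air, so the reaction is probably well below 65 °C. The gel confirms that amplification failed, rather than just the colour change.

The fix is a 0.2 mL insert. Meanwhile, fill the holes with water and let them equilibrate, or use a 65 °C water bath, keeping the caps dry. Put a fine thermocouple in a dummy tube of water and look for 63 to 65 °C within a couple of minutes. If it is still off with good contact, the block needs calibrating.

The next suspect is the loss of the heated lid. Water condensing under the cap concentrates the reaction and can stop it working. If you see droplets or a shrunken volume, overlay with about 20 µL of mineral oil.

To settle it in one run, split a single mix into positive and no-template pairs for the cycler, the block as it is, and water-filled holes with oil on the reactions. If only the dry-hole positive fails, the heating arrangement is responsible. If the cycler positive fails too, try fresh aliquots of plasmid, primers and master mix, since even unchanged lots can deteriorate. Keep the yellow tubes closed afterwards to avoid contaminating later runs.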